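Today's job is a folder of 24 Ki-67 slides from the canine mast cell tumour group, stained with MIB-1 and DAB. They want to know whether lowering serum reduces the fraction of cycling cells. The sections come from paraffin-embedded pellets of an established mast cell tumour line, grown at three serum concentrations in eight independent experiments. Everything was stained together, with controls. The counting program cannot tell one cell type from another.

Does it matter that the program is blind to cell type? It would in an inflamed biopsy, where faintly and nonspecifically stained granulocytes can pass as proliferating tumour cells. There I would favour strongly stained nuclei per mm². These pellets come from a cell line, though, so they contain no infiltrating granulocytes or reactive stroma. Ordinary percent positive answers the question.

I will outline the well-preserved part of each pellet, check the nuclear segmentation and set a single threshold above background using the controls. Every nucleus with definite staining counts, whether pale or dark. The score is 100 times the positive count divided by the total count. Keeping only dark nuclei would lose real cycling cells, and a count per area would partly reflect how tightly each pellet was packed.

After checking a few fields by eye with the conditions hidden, I will compare the three serum concentrations. Each pellet supplies one value, and I will treat experiment as a blocking factor.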